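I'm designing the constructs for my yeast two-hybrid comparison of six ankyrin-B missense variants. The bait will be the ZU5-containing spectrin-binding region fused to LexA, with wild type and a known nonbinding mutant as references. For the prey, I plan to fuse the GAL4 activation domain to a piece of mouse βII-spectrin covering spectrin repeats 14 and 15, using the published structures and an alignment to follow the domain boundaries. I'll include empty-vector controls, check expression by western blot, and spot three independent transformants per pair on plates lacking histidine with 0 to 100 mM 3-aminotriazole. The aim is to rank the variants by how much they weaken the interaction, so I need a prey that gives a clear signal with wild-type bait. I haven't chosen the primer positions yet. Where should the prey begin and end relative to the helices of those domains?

Each spectrin repeat is a bundle of three helices, A, B and C, and helix C of one repeat runs directly into helix A of the next. Ankyrin recognizes a surface spanning the junction of repeats 14 and 15, with contributions from helix C of 14, the linker and the loop between helices B and C of 15. It therefore needs both bundles folded and held at the right angle, and your two-repeat fragment keeps that arrangement intact.

The main way to spoil it would be to clip an outer helix. Helix A of 14 and the end of helix C of 15 may look dispensable if you consider only the contacts, but they complete the hydrophobic cores. Automated domain annotations can be offset from the real helices, so copying those blindly would be risky. You are working from structures and an alignment, which takes care of that, and mouse βII-spectrin is conserved well enough that placing the helices should be straightforward.

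I don't see a good reason to add whole neighboring repeats. The binding surface lies within this pair, and complete repeats generally fold without their neighbors. Nor would I expect the activation domain to obstruct binding, since it attaches at an outer end, away from the central junction. Your empty vectors will reveal autoactivation, the western will reveal a missing or degraded fusion, and the nonbinding mutant will show whether growth reflects the proper interaction. A strong wild-type signal could hide mild defects on permissive plates, but your 3-aminotriazole series is there to spread those out.

So go ahead with repeats 14 and 15. Begin about five to seven native residues before helix A of repeat 14, and end about five to seven residues after helix C of repeat 15, keeping everything between them unchanged. Because the helices continue into the adjoining repeats, count from the first and last residues that pack into your two bundles. That extra turn or two lets the ends fray without disturbing the cores, and the exact number is not critical. I am quite confident in those boundaries and would expect a clear signal with your wild-type bait.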